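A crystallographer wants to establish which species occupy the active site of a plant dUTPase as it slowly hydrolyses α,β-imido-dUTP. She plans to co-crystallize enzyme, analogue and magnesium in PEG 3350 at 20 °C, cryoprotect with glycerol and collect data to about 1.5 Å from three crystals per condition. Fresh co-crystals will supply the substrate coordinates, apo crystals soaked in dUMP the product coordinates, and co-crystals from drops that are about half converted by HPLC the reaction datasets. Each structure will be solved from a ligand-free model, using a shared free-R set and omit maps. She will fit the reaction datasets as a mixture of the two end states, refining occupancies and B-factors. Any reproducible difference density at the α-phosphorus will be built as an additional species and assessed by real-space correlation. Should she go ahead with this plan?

The weak point is the assumption that a half-converted drop contains half-converted crystals. Analogue is normally present in excess over active sites, and with magnesium it is likely to bind much more tightly than dUMP. At 50% conversion, enough should remain to replace product as it leaves through the solvent channels. The crystals could therefore stay almost fully loaded with substrate until the drop is nearly exhausted. Lattice contacts might instead trap products or slow catalysis, so the size of the mismatch is uncertain, but HPLC of the drop cannot reveal it.

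Other concerns are better covered. Ligand-free starting models, omit maps and a shared free-R set limit model bias. Occupancies and B-factors are correlated, but 1.5 Å data from three crystals should distinguish substantial populations. Glycerol is unlikely to be mistaken for a phosphate at that resolution. None of this, however, would rescue a species present in only a few percent of sites.

The product reference presents a related risk. Hydrolysis yields a diphosphate leaving group as well as dUMP, and a dUMP soak supplies only the latter. Without the leaving group and its coordinated magnesium, the α-phosphate and the C-terminal arm may sit differently. An ordinary product complex could then leave reproducible difference density at the α-phosphorus, and an intermediate built into it might correlate convincingly.

She should go ahead once the half-conversion time point is replaced by a series that continues beyond exhaustion of the analogue, sampled most densely late in the reaction and staged by HPLC of briefly rinsed, dissolved sister crystals. The fully converted co-crystals should then join the dUMP soak as a product reference, with an additional species built only where neither product structure, mixed with substrate, explains the density.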